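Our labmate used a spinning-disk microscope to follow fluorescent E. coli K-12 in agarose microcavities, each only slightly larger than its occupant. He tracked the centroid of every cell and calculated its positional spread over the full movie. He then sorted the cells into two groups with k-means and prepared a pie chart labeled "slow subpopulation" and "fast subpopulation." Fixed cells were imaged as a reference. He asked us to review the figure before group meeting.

Most people would start as he did, by clustering one number per cell. Yet bacteria enclosed this tightly can alternate between rattling around and lying almost still. A capable swimmer that spends most of its movie resting lands in the slow slice, and repeating the experiment preserves that mistake.

He should recalculate positional standard deviation over a running window of roughly 5 seconds, scaled by the fixed-cell value, and look for tracks that visit both levels. If the pooled windows are bimodal with cells weighted equally, the crossing of two fitted, weighted Gaussians defines the low state. Each cell then gets a value q, the portion of its windows in that state.

The revised chart needs three slices: persistently slow for q above 0.9, persistently fast for q below 0.1, and switching for the remainder. Those boundaries are provisional, so he should try others. The caption should give movie length and mean q, which describes time spent slow.

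How much the slice will shrink is unknown until he compares the charts. If it keeps narrowing as longer excerpts are analyzed, he should mark it as an upper bound and image for longer.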